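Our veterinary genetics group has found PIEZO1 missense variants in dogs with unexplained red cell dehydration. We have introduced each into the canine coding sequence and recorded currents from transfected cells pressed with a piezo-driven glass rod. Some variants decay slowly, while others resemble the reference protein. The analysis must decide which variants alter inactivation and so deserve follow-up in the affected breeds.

No variant will be dropped on the strength of its rod-evoked decay. Force dwindles as an indented cell relaxes, and the resulting deactivation probably lets current fall quickly even when inactivation is seriously defective.

All variants will instead be classified by cell-attached pressure clamp, once we have confirmed that the canine channel responds well to stretch. Using a high-potassium bath and a −60 mV patch potential, we will deliver 500 ms suction steps to about −80 mmHg in 5 mmHg increments, with recovery between them. The score will be peak current over final current, averaged across three pressures near saturation and tested against the reference protein.

To separate inactivation from patch adaptation, we will also express the −60 mmHg peak following 500 ms at −20 mmHg as a fraction of its rested value. The label "normal inactivation under stretch" will require reference-like values on both measures.

Reports differ on how far indentation understates defects, and dog channels may behave differently. A known slowly inactivating human variant, recorded both ways, will serve as our check.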